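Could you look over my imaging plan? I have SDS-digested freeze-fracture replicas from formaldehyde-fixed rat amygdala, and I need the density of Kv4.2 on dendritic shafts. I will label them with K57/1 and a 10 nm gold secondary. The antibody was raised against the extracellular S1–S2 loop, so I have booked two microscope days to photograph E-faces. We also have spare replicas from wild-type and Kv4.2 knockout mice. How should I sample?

Photograph P-faces as well as E-faces, and expect your signal on the P-face. Extracellular epitopes normally label the exoplasmic face, but in aldehyde-fixed rodent amygdala K57/1 labels the protoplasmic face despite its immunogen. Two days spent on E-faces could miss essentially all of it.

Use the first morning to select dendrites by morphology, regardless of gold, and calculate particles per square micrometer separately for each face. Label the wild-type and knockout replicas together and score them likewise. On another rat replica, apply an antibody against the intracellular C-terminus of Kv4.2.

Accept the P-face signal if it disappears in the knockout and its distribution matches the C-terminal label. Then spend your remaining time on that face, dividing P-face counts by P-face area. Pooling both faces would dilute the density.

Keep that first check, because the evidence for this behavior is limited and qualitative, and its cause is unknown. Report the face you observe without inferring that the loop is intracellular in living neurons.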